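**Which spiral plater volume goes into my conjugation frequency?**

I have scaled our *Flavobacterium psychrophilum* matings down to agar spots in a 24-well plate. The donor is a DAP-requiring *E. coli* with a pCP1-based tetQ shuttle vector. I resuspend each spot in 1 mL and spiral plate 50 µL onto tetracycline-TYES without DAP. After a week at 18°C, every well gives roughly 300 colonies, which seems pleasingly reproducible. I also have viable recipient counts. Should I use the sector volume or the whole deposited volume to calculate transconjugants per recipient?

Use the volume deposited on the area you counted. For a whole plate, your fraction plated is 0.05. The much larger problem is that those 300 colonies may include no transconjugants.

On tetracycline-TYES, this species can produce hundreds of colonies after six or seven days even when the donor has no plasmid. Omitting DAP only stops the donor, whereas this background consists of recipients. Agreement between wells does not help, since background can be reproducible too. Your matings may have worked, but these counts cannot tell you.

1. Change the marker, which matters most. Replace the tetQ coding sequence with aac(6′)-aph(2″), retain the existing expression signals, and plate on TYES containing 10 µg/mL gentamicin.
2. Give some wells the same donor strain without a plasmid. Use identical cell numbers, plater settings, agar batch and incubation time.
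3. Inspect both sets every day. Gentamicin transconjugants usually appear in three to four days, sometimes five, and the controls should be empty. Pick while they are. If the counts are similar, the selection tells you nothing.
4. Restreak a random sample next to the parent strain, then confirm the plasmid by extraction. Donor DNA lingering on the original plate can make direct colony PCR misleading.
5. Calculate the frequency as (colonies × fraction confirmed) / (0.05 × total viable recipients in the 1 mL suspension).

You can screen your present plates, but be ready to find nothing. Zero positives among n random picks only puts the true fraction below about 3/n, with 95% confidence.

If you must keep tetQ, titrate tetracycline against the control mating for the full incubation at your real plating density, including the crowded center of the spiral. The background's cause is unknown, and its extent across strains is poorly documented. A blank control and plasmid-positive colonies would justify staying with tetracycline.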